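Can an assay discard its own signal? Cells that migrate through a porous membrane are normally counted on its far side. During long incubations some fall into the well, so a treatment can increase crossing without raising the count.

Similarly, a filter used to collect seawater microbes lets many tiny cells through, making small species seem scarcer than they are. Each method records only what it holds, and holds some things better than others.

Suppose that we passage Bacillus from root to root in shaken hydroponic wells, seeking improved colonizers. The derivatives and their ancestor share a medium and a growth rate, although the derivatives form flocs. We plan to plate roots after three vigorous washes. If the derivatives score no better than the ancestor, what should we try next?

Washing makes retention a condition of being counted. The root corresponds to the membrane or filter, and the wash carries away what it cannot hold. Aggregating strains can form thick, easily sheared biofilms, so a real improvement could vanish from the counts. Unlike a filter, a root cannot be swapped for a finer one, so we need another measurement.

Do not wash harder to eliminate flocs. Reduce rinsing to two slow dips, imaging spare roots on either side of that step. Then incubate at least six colonized seedlings per strain with sterile partners in fresh medium, at about 90 rpm for 48 hours. Plate the partners' roots, and let those counts weigh more if rankings differ and images confirm substantial stripping.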